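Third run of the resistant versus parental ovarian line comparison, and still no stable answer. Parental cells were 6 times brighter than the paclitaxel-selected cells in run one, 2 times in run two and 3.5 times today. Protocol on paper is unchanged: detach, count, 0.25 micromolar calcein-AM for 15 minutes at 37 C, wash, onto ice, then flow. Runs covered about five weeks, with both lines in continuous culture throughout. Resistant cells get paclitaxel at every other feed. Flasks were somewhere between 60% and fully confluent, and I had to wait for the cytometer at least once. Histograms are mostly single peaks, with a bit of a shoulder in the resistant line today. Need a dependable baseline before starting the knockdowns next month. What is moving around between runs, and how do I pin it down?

My best bet is that P-gp in the resistant line varies with time since paclitaxel. Selection raises expression, while recent exposure leaves stressed, enlarged cells that load differently. Today's shoulder could be those cells, doublets or, if brighter, a subpopulation losing resistance. Confluence is the next suspect, followed by loading differences and the cytometer wait.

First, check your existing files to see which line moved, assuming identical settings. Changes confined to the resistant line suggest culture history, while parental changes suggest staining or the instrument. Small shifts in very dim resistant cells also swing the ratio considerably.

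Freeze a bank of each line and use a fixed passage window. Assay after a set drug-free interval, say seven days, seeding 48 hours beforehand to reach 70% confluence. Load 500,000 cells per mL with freshly diluted dye, keep them cold and dark, and read within 30 minutes. Rereading one tube an hour later will show whether waiting matters.

Most importantly, run each line with and without 1 µM tariquidar, added 15 minutes before dye, and include unstained cells. The inhibited-to-uninhibited ratio of live singlet medians cancels much of the daily variation. Aim for three runs agreeing within about 20%.

If the shoulder persists, stain for surface P-gp and sort or reselect before the knockdowns, because drift could mimic successful silencing.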